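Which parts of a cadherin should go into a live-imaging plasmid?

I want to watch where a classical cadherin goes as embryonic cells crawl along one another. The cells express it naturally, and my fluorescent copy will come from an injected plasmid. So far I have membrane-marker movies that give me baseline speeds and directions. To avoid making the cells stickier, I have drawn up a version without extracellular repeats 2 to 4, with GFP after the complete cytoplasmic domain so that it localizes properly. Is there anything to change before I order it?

Yes, make GFP replace the cytoplasmic domain.

Keeping that domain sounds sensible, but it binds the catenins that link cadherins to the cytoskeleton. You would be filling the membrane with molecules that can presumably soak up catenins while gripping nothing outside. Dominant-negative cadherins are built in much the same way, and they can halt migration completely without making cells look sick. Going back to full length will not solve this, since overexpressing that can also arrest cells.

From the amino terminus, order the signal peptide, prodomain, EC1, EC5, transmembrane segment, the short run of charged residues that follows it, and GFP. Your EC2–EC4 deletion stays. The product gets its localization by associating with the cell's own cadherin in the same membrane, so it needs that cadherin to be present.

Test it before drawing conclusions. Ask whether the most intensely labeled cells set off, form chains, and match their unlabeled neighbors in speed and heading. Run a tail-bearing, ectodomain-deleted construct alongside as your example of disrupted migration, and repeat the test if you switch from inducible to constitutive expression. Next, check that the reporter overlaps with a differently tagged full-length cadherin and comes down with it in an immunoprecipitation. Use a membrane marker in another color so that you do not count Golgi or vesicles as surface clusters.

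For analysis, calculate the fraction of total cell fluorescence in the leading, central and trailing thirds, scoring pauses apart from elongation. If you want evidence of transport along the surface, exchange GFP for a photoconvertible tag and track a small converted spot over a full step.

The evidence is thin and comes from one kind of neuron. The objection to your exact design rests on its resemblance to a dominant negative, which you could test by running both versions. The tailless reporter cannot rescue a mutant or directly reveal tail-dependent regulation, and a knock-in is better for measuring native distribution precisely.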